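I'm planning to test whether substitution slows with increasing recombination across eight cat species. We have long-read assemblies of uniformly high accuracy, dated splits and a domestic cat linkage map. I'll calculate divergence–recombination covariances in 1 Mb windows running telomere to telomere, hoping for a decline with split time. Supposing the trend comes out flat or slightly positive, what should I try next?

Most people would blame uneven sequence quality, but your uniformly accurate assemblies make that unlikely.

I'd look at how much varied territory goes into each number. When parts behave differently, a clear effect in one gets buried under the others. Plant pathologists see this when a resistance gene relieves yellowing but not leaf curling, and their combined symptom score barely improves.

Your equivalent of the curling could be the chromosome ends. If they both recombine and diverge faster, they will lift the covariance, and you might abandon a hypothesis that holds in the interior.

In great apes, keeping only the middle half can flip a positive, rising covariance to a negative, falling one, which suggests purifying selection masked by the ends. Results from other labs are inconsistent, so treat it as something to check in cats. Plot divergence along each chromosome for progressively deeper splits. If the ends curl upward, redo covariance against split time for the middle half, sliding the cutoff around the upturn. Resample identical blocks across pairs for uncertainty, and report both versions.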